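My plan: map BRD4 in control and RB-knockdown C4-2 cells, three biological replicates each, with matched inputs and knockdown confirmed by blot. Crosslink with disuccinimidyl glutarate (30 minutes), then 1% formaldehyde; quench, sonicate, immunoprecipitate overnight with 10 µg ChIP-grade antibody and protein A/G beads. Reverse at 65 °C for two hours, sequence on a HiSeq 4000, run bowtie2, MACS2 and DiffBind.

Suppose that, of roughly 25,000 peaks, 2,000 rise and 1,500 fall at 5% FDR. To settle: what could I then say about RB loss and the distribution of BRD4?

I start from the fact that ChIP-seq works most simply for abundant proteins in close contact with DNA. BRD4 sits on acetylated histones and exchanges quickly, so formaldehyde alone can capture it inefficiently. The disuccinimidyl glutarate step addresses that. Its links do not reverse with heat, but they join proteins to proteins, so the usual proteinase K digestion should release the DNA. Two hours at 65 °C is on the short side, but any loss should affect both arms alike, and 25,000 peaks would indicate workable recovery.

Peak calling also assumes a fairly even genome, which aneuploid C4-2 cells lack. However, both arms come from the same line, and I have matched inputs. To explain thousands of changes, the populations would need to have diverged substantially in copy number or replication state. That would appear as broad regional differences in the inputs, and I think it unlikely to dominate.

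The assumption I take most seriously is that the libraries can be put on a common scale. Without a spike-in, a uniform gain or loss of bound BRD4 could be largely normalised away, so a falling peak might simply have risen less than the rest. That matters for absolute occupancy, but my question concerns distribution. A scaling error pushes all peaks in one direction, and would not readily create 2,000 gains alongside 1,500 losses while most sites hold steady.

I could therefore say that RB knockdown is accompanied by a reproducible redistribution of BRD4, with about 14% of peaks changing in relative occupancy, somewhat more upward than downward. The plan supports that reading as it stands. I would not extend it to a change in total chromatin-bound BRD4, or to direct control by RB, since altered E2F activity, acetylation or cell cycling could mediate the effect.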